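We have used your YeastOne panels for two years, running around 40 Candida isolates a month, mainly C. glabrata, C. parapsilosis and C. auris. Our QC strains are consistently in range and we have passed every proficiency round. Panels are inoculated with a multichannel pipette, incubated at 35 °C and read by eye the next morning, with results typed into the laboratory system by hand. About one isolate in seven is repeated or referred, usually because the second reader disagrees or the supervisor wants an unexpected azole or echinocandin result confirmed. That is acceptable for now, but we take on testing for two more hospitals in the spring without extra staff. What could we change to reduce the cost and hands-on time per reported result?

I would tackle reading and transcription first, since your QC and proficiency record suggest the testing itself is sound.

Start by fixing the read at 24 hours. Plates set up in the afternoon are underincubated the next morning, which blurs endpoints, particularly for C. parapsilosis. Use consistent lighting and reference photographs, routinely read colour rather than turbidity, and accept reader differences of one dilution when the category is unchanged.

Next, agree written confirmation rules. Isolated caspofungin nonsusceptibility in C. glabrata is often an artefact, so report micafungin and anidulafungin instead. In C. auris, inhibited cells can turn the whole caspofungin row pink, so read such rows at 50% growth reduction before repeating them. This is off label, so validate it first. Fluconazole resistance in C. auris is expected and needs no repeat. Keep confirming micafungin or anidulafungin resistance (for C. auris, use above 0.25 µg/mL as a provisional trigger, since the breakpoints miss some FKS1 mutants), unexpected fluconazole resistance in C. parapsilosis and amphotericin B resistance in C. auris. Sorting your last six months of repeats by cause will show which rules save most.

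For the spring, get a quote for a Sensititre Vizion with SWIN software and a laboratory system interface. You still judge the endpoint, but stored images allow review without retesting, and typing disappears. After verification, you could limit second reads to flagged results. If the new volume cannot justify it, use barcodes and automatic interpretation in your existing system.

An autoinoculator would save little over your multichannel. Batching nonurgent isolates, skipping duplicates from the same episode unless treatment is failing, and negotiating volume pricing should save more.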